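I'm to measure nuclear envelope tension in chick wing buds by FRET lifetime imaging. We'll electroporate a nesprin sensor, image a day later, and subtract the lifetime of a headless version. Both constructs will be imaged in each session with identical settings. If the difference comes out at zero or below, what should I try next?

Instrument drift is the obvious worry, but the constructs share their sessions. I'm less sure of a zero made by altering something. If the alteration mimics the signal, a real effect shrinks or even reverses. In DNA damage assays on differentiated airway cultures, repair inhibitors added to expose damage also raise it in the controls, leaving less to detect.

Here tension lengthens lifetime. If truncation does too, I could discard a working sensor. Two truncated envelope controls read longer than their sensors in mouse embryos, for unproven reasons. In chick, that's only a suspicion.

So I'll check that the headless protein localises like the sensor and reads evenly across regions, and add a donor-only construct, which should read longest. I'll fit out any fast decay component, estimated from the whole field, as probable autofluorescence. Then I'll test the full-length sensor with Rho-kinase inhibitor against vehicle. If its lifetime shortens, I'll keep it and report tension relative to itself.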